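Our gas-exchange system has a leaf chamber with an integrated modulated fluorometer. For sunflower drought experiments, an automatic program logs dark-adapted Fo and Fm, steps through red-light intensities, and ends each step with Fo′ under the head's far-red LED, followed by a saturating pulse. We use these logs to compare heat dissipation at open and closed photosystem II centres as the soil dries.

Logged fluorescence is the product of the leaf's yield and the measuring beam's strength. If the far-red LED strengthens that beam, Fo′ reads high, and a direct comparison with Fo misses part of the quenching. Evidence from other models cannot establish whether this head does so.

1. Clamp an inert fluorescent sheet in the chamber and determine g = far-red-on signal / far-red-off signal at the program's settings. Run a non-fluorescent blank to detect offsets.

2. Divide values logged under far-red by g, because even a small gain competes with the drop being measured.

3. Subtract photosystem I background throughout, since it dilutes quenching. Measure it or bracket 30% of Fo.

4. Compute (Fo/Fo′ − 1) × Fm/Fo for open centres and Fm/Fm′ − 1 for closed ones, putting both on one scale.

5. Verify their ratio against the slope of Fm/F′ − 1 versus Fm/Fm′ − 1, where F′ immediately precedes the pulse, leaving almost no time for relaxation. Include only reopened centres, and fit leaves individually because photoinhibition can shift intercepts.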